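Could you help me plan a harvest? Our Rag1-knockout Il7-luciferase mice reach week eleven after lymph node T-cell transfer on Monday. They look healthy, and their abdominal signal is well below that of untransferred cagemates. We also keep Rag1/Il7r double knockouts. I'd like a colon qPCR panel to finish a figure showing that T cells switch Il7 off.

The standard plan is to confirm dimming with lower Il7/β-actin, but that assumes producer number holds steady. Your T cells have probably consumed the IL-7 sustaining epithelial hyperplasia. Fewer epithelial cells mean less light, while normalization hides most of their loss. Your ratio may actually increase, since consumption seems to lift receptor-dependent repression of Il7.

On Monday, image each excised colon, then take adjacent pieces for RNA and histology. Give priority to counting producers per crypt, and also record crypt height, Ki67 and any colitis, which can distort the ratio.

Express light and producer number relative to controls, then divide the first by the second. If that value and the qPCR fold change both exceed one, your figure supports fewer, more active producers.

Then transfer cells into your double knockouts. If feedback is responsible, they should lack hyperplasia, start with higher Il7 mRNA and stay there.

Other groups' results are inconsistent, so let these checks decide your figure legend.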